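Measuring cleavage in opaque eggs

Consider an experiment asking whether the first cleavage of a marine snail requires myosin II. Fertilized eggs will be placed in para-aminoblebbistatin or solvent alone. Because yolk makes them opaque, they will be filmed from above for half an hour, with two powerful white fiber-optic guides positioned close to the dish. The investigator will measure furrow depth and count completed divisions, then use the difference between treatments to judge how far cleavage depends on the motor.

The powerful light guides beside living, drug-treated eggs are what an experienced embryologist would notice. Under 5–7 minutes of intense illumination of this kind, embryos of the sea urchin Strongylocentrotus purpuratus arrested with para-aminoblebbistatin begin to constrict and can complete division, although the inhibitor has not been removed. If snail eggs did likewise, the film could wrongly suggest that they cleave with little need for myosin II.

The urchin observation is qualitative, and it has not been established in other species. Its cause is also unsettled. The light may inactivate the compound, or the lamps may warm partly inhibited cells enough for them to constrict. The snail experiment therefore needs its own test, with both light and temperature controlled.

Begin by treating the eggs and protecting them from light, using solvent-treated siblings to follow the schedule of development. Divide the treated eggs into two samples. Film one with the intended lamp power and distance for the entire half hour, and leave the other in darkness. Maintain the same temperature in both, checking the illuminated dish for heating. Confirm that the siblings have divided, and then score the two treated samples at the same time. Only pronounced furrowing or completed division counts as escape, because a cell can change shape and constrict slightly while remaining blocked.

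There are three outcomes to plan for. When both samples escape, examine the dose, dissolution and timing of treatment before concluding anything about myosin. When neither escapes, the lighting is acceptable and filming can proceed. When only the illuminated sample escapes, that exposure is unsuitable for eggs that must stay arrested. It is worth reducing light and heat, but the comparison must then be repeated, since no safe brightness or duration is known. Until a setup passes, judge the requirement for myosin II from aliquots kept unexposed up to the moment of scoring.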